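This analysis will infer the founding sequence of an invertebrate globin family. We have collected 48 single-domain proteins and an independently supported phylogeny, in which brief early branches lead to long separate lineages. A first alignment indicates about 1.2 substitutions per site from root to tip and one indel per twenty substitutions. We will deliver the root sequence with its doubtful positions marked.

In families this divergent and indel-rich, a correct guide tree can worsen roots from PAGAN and Clustal Omega, while helping PRANK throughout. We will therefore align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), generally the better choice for roots, and separately with PRANK guided by our phylogeny. Each untrimmed alignment will undergo marginal reconstruction with likelihood-based indels on that phylogeny. We will mark conflicts and question overlong roots, since underalignment appears more damaging than overalignment. The evidence is simulation-based, so we will check root recovery by simulating on our own tree.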